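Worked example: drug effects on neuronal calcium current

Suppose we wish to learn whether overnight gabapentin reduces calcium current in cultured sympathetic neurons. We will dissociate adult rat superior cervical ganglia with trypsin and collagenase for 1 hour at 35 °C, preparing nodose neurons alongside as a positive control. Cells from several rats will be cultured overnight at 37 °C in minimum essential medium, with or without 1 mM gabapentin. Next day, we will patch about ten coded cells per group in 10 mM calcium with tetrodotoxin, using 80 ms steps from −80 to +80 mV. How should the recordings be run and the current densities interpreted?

I start from where chronic gabapentin effects were established: transfected cells and sensory neurons, which take up the drug and traffic calcium channels using α2δ subunits. Sympathetic neurons also use α2δ, but could uptake fail? Gabapentin enters through system L, the widespread carrier of essential neutral amino acids. The medium's amino acids compete, but 1 mM overnight is a generous exposure, comparable to their concentrations. Delivery would have to fail severely in cells that need this carrier for nutrition, which I find unlikely.

The recording method also assumes compact cells with isolated calcium currents. Overnight cultures generally remain compact enough if I choose cells with few processes. Nodose neurons carry tetrodotoxin-resistant sodium current, but the usual sodium-free calcium recording solution removes that concern.

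I would therefore proceed, using external tetraethylammonium in place of sodium and internal caesium with ATP and GTP. I would hold at −80 mV, apply the 80 ms steps in 10 mV increments, compensate series resistance, subtract leak, and record at a fixed time after break-in, alternating groups. Dividing peak inward current, probably near +10 mV, by capacitance gives the density to compare. Lower density without a voltage shift would indicate that overnight gabapentin reduces functional calcium current, consistent with fewer surface channels. Unchanged sympathetic density alongside reduced nodose density would mean no large effect in sympathetic neurons under these conditions, although ten cells could miss a modest one. If neither responds, I would call the test inconclusive.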